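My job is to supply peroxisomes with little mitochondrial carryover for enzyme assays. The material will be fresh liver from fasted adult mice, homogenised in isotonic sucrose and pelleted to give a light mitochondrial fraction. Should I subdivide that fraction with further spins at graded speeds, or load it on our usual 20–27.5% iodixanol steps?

I'm choosing which physical difference to exploit. Banding disappoints when two kinds of particle come to rest close together, even though they may sink at quite different rates. That can happen with these organelles: in one gently lysed human line, finely stepped pelleting distinguishes their profiles better than 8–18% iodixanol, probably through size. Results are mixed across laboratories, so I need to check which conditions mine match.

I have mouse liver, prior pelleting and a much denser gradient. That combination separates the pair well, although nobody knows which of the three differences is responsible. Further spins would give me differently proportioned mixtures, and my assays need clean material.

I'll use the 20–27.5% steps as usual, locate the bands with the routine blot for both organelles, and pool the peroxisomal fractions from the denser side.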